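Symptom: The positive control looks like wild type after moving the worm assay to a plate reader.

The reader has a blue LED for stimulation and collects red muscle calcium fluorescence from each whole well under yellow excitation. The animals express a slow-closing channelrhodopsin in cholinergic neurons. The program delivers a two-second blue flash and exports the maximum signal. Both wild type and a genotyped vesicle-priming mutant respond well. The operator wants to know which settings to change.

Likely cause: The reader may be working properly. Priming and loading mutants can produce full-sized calcium peaks despite very little evoked release, probably because their muscles are more excitable. They differ in how soon the response fades under sustained drive. A flash followed by a maximum reading misses this on any instrument.

Remedy:

1. Replace the flash with a baseline recording followed by about 120 seconds of blue light, and export the whole time course. Keep stimulating even with a slow-closing channel, because yellow excitation closes it.
2. Load about 1,000 animals per well and run at least three independent replicates. Include animals raised without retinal.
3. Subtract the offset that blue light adds to the fluorescence. The retinal-free traces should then be flat.
4. Check wild-type timing. Pooled signals typically peak near 10% ΔF/F₀ within 20 seconds and fall over the next 100, though you should confirm this on your reader. Do not shorten the run to match single-worm recordings, which are several times faster.
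5. Scale each well to its own maximum, using N(t) = ΔF(t)/ΔF(peak). This makes the decline comparable between wells.
6. Plot mutant N(t) minus wild-type N(t). Fatigue shows as a dip below zero after roughly 20–25 seconds.
7. Average N over 90–120 seconds. Move this window to where the pilot controls separate best relative to their scatter, then lock it. The mutant should score lower, but the size of the gap must be measured for each strain.
8. Retain peak height and time to peak as quality checks, since a feeble or delayed response can seem well sustained once scaled.

Confirming the fix: The late-window score is untested and the expected patterns come from few alleles, so verify the separation with fresh cultures. The score will miss defects that alter only amplitude, and it cannot distinguish faulty loading from faulty recycling.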